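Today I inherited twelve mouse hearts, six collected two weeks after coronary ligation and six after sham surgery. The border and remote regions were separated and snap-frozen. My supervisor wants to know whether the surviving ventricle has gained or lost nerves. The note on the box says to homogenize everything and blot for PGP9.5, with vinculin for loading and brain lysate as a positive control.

I mustn't grind these up yet. PGP9.5 is UCHL1, which heart muscle makes too. Nerves stain more brightly, but there is so much muscle that it supplies something like three quarters of the protein even in an uninjured ventricle. Losing half the nerves might take only an eighth off my band. Myocytes also raise their expression after infarction, especially at the border but remotely as well, so I could see a stronger band in tissue with fewer nerves. Neither vinculin nor brain lysate can tell me which cells made it.

I shouldn't lean on the exact fraction, since the evidence is slim and the remainder may not all be neuronal. Pinning it down in our strain would take denervated or cell-specific knockout hearts.

Here is my order of work.

1. I'll reserve tissue from every sample for sections, then cryosection and post-fix one piece to see whether the fibers survived freezing.
2. I'll co-stain PGP9.5 with cardiac troponin T for muscle and tyrosine hydroxylase for sympathetic fibers.
3. I'll image matching regions, depths and orientations in ligated and sham hearts, keeping border and remote results apart.
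4. I'll set thresholds against myocyte staining in each group and accept only fiber-shaped profiles outside myocytes. This matters most, because total image brightness would repeat the blot's mistake.
5. I'll divide fiber area by myocardial area, average per heart for each region, and divide by the corresponding sham mean. I'll also measure myocyte size, since hypertrophy alone lowers density.
6. I'll overlay the masks on the troponin channel to verify that bright myocytes are excluded, and see whether tyrosine hydroxylase tells the same story.

If the sections are unusable, I'll blot tyrosine hydroxylase against total protein and call it sympathetic marker abundance, because expression per fiber can change. Any PGP9.5 blot gets labeled total myocardial UCHL1.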